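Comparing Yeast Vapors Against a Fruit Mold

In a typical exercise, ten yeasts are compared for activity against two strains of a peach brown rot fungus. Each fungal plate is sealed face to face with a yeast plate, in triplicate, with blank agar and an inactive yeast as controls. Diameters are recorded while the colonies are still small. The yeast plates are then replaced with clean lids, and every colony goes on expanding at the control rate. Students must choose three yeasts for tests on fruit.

Calculate inhibition as 100 × (C − T)/C, where C is the diameter over blank agar and T is the diameter over yeast. Choose the three yeasts that most exceed the inactive control across both strains, subject to identity and safety checks. Such rankings mislead when some antagonists kill, because colony size does not reveal death, and mycelium must then be replated to measure survival. Here, however, every colony grew normally once its yeast was removed. All the suppression was reversible, so replating is unnecessary and the ordinary ranking stands.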